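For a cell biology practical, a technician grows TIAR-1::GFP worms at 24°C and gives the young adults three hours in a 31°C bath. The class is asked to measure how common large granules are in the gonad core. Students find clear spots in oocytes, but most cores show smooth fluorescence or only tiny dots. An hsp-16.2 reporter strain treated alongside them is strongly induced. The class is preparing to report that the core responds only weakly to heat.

**1. Why is that conclusion premature, given that the controls worked?**

The animals grew up at 24°C. Although commonly used to keep germline transgenes active, that temperature almost abolishes large core granules while sparing oocyte granules and reporter induction. Those controls cannot reveal the loss. Empty cores also do not prove that the germline is unprotected.

**2. Should the next class use a hotter bath?**

No, the first change should be to culture the worms at 20°C from the time they hatch, with a marker that stays visible there. The technician should collect mid-L4s, age them for 18–20 hours at 20°C, and repeat the same treatment. Students should look immediately, because the granules disperse within about four hours.

**3. How would they know that this solved the problem?**

Most or all heated animals should now have large core granules, and hardly any unheated ones should. Keeping a 24°C group alongside is worthwhile because the effect has not been widely replicated. If cool-reared cores also stay empty, they should verify the incubator reading and the strain's genotype.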